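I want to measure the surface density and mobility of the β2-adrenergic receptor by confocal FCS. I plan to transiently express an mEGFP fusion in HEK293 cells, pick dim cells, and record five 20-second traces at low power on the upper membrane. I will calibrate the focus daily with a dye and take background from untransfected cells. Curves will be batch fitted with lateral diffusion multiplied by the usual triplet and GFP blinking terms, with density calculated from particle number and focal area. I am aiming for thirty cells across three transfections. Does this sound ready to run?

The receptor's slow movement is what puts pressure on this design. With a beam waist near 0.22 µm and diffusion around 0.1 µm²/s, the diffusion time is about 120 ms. Your model assigns everything much faster than that to photophysics, so what else in the focus could be fluorescent and moving? The membrane is about 10 nm thick, while the focus extends a micron or two axially and reaches into the cell. Transiently expressed receptor passes through internal membranes, and untransfected cells cannot report that signal. Anything moving there at around 10 µm²/s would cross in roughly a millisecond, where a floating blinking term could absorb it. The fit could look excellent while counting internal molecules as surface receptors, and thirty cells would share the bias.

I would add a fast three-dimensional diffusion term, fixing the focal shape from your dye calibration and keeping photophysics in the microsecond range. Before batch fitting, double the pinhole diameter on a few cells. A diffusion time should lengthen, whereas a blinking time should barely move. If the fast time lengthens, keep the term and calculate surface density and mobility from the slow component, noting that the split assumes equal brightness.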